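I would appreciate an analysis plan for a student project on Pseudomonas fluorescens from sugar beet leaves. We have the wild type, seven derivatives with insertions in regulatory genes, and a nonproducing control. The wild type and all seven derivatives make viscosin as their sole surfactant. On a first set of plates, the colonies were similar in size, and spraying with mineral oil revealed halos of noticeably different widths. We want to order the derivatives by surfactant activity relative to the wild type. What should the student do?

The detail that settles the design is that every producer makes viscosin and no other surfactant. Halo width depends partly on how readily a molecule moves across agar. When strains make different compounds, one whose surfactant stays near the colony can be ranked too low, and you would also need to measure drop spreading by colony extracts. Here the same molecule is moving in every case, so go ahead with the halos.

1. Start at least three independent cultures of each strain and bring them to a similar optical density.

2. Spot 5 µL of each onto plates from a single batch of your usual medium with 1.5% agar. Leave enough room that halos cannot merge, and include the wild type and the nonproducer on each plate.

3. Incubate all plates for the same time at a temperature that suits the organism, such as 24 hours at 28°C.

4. Mist the plates evenly with mineral oil and photograph them immediately, with a ruler in the frame.

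5. Confirm that the wild type has a clear halo and the nonproducer has none. If either control fails, repeat that plate.

6. Measure from the edge of each colony to the edge of its halo. Take several readings around the colony and average them to give one value per culture.

7. Calculate each strain's mean width and its uncertainty across the independent cultures. Rank the means, leaving strains tied when their differences fall within replicate error.

8. Plot the individual values beside those of the wild type, and describe each derivative as higher, lower or indistinguishable.

The student can report this order as the ranking of surfactant activity under these growth conditions. Keep the results as widths, since the assay does not measure concentration, and a halo twice as wide need not mean twice as much viscosin.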